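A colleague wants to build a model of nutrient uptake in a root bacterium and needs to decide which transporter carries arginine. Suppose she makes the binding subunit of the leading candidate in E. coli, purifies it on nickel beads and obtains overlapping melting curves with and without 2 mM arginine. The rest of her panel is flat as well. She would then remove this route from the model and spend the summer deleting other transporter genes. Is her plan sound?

It is not sound yet, because both the model and the deletions would rest on a result that can be falsely negative. A binding protein with high affinity for a common metabolite can give no shift as ordinarily purified, and about 10 °C once exhaustively dialysed. The evidence is slight, but it chiefly concerns an arginine-binding protein prepared in much this way.

She might reply that 2 mM arginine should stabilise even protein already carrying arginine from E. coli. That is normally so, but carryover is only one candidate explanation. Residual imidazole or nickel could be interfering, and dialysis addresses both.

She should dialyse the stock through four successive buffer changes under strong agitation and repeat the panel, arginine included. It may change nothing, but a few days is a small price beside a summer of cloning. Any shift over about 2 °C should go to titration calorimetry. Continued silence would leave the subunit unassigned and call for more compounds.

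She should keep the route marked as unresolved and postpone the deletions until the retest is done.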